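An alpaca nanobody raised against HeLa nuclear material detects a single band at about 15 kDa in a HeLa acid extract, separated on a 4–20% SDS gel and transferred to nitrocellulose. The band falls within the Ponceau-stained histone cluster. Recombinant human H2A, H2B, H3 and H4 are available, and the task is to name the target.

The usual test, one histone per lane, assumes that denaturation leaves proteins permanently apart. But H2A and H2B can overlap in the HeLa lane. Transfer and washing remove SDS, probably letting them fold together. Hence a dimer-specific nanobody can produce one band in extract and none with isolated histones.

It follows that the test must recreate that overlap. Under unchanged gel conditions, run equimolar H2A/H2B and H3/H4 mixtures beside matching amounts of each histone. Signal confined to a pair implies partner dependence. Verify that overlaying soluble partner makes a blotted subunit reactive, and that ELISA detects only assembled material.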